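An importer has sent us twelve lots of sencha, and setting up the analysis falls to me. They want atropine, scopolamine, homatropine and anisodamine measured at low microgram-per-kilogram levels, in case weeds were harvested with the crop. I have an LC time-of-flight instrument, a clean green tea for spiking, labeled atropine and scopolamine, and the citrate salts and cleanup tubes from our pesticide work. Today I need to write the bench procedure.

My most important decision is to extract the tea dry. Pesticide habit says to wet it, but that markedly reduces the peaks of spiked tropane alkaloids. The uncharged share is 1/(1 + 10^(pKa − pH)). With pKa values near 9.8 and 7.6, atropine and scopolamine are under 1% uncharged at pH 5 to 5.5, so they would probably leave with the discarded water.

My procedure will be as follows.

1. I weigh 2.5 g of powdered sencha and add the labeled standards.
2. I add 20 mL of acetonitrile and no water, vortex for one minute, and shake for 30 minutes. Anisodamine may gain nothing from shaking, but the others should.
3. I add 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5.
4. I vortex for another minute and spin for five minutes at about 3,600 × g.
5. I clean 6 mL with 150 mg of primary secondary amine and 900 mg of magnesium sulfate, then spin again.
6. I dry 5 mL under nitrogen at 40 °C, take it up in 250 µL of methanol, and filter for injection.

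The case against water rests on little replication, so I will try both versions with equal acetonitrile volumes. Each needs a blank spiked before extraction (A), one spiked afterward (B), and an equivalent solvent standard (C). Using raw areas, A/B gives absolute recovery, and B/C below one shows suppression. Corrected recoveries could sit near 100% despite heavy losses, because the labels are lost too. I will hydrate only if the raw areas justify it.

Finally, weed fragments may hold their alkaloids more tightly than tea holds a spike. Before reporting the lots, I will extract a naturally contaminated sample both by this procedure and with acidified aqueous methanol to see whether they agree.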